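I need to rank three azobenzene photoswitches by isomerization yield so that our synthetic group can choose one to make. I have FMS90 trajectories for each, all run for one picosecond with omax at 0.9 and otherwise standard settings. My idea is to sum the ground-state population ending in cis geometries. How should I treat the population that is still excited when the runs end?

First check whether that remainder is real. In FMS90, omax is both the overlap a child must exceed with its parent at spawning and the ceiling on its overlap with existing functions after back-propagation. At 0.9, the parent requirement can block useful spawns, as the ceiling can at 0.1. Missed transfer may inflate your remainder and distort each compound's yield differently. Recompute all three at 0.5 from the same initial conditions, and base your ranking on those runs. The recommended 0.4–0.6 range is empirical, so check that the order holds at both ends.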